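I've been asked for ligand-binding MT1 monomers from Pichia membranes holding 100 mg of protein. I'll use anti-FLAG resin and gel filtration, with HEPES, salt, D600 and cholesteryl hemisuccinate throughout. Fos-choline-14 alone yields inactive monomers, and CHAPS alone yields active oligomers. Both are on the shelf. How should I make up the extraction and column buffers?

Each reagent offers half of what I want, so I'll combine them, but proportions matter. My instinct is to be generous with the protector and stingy with the disperser. Yet pushing a blend towards either ingredient risks recovering that ingredient's defect, and on the mild side this probably means incomplete dissolution.

With MT1, four or five times more CHAPS than Fos-choline-14 brings back oligomers or aggregates. I could see respectable binding and still have few monomers.

CHAPS will therefore stay at 0.1%. That preserves binding despite being well short of its critical micelle concentration, as the micelles come from Fos-choline-14. I'll keep Fos-choline-14 at equal weight or above: 0.25% for extraction, then 0.1% through both columns. If the monomer fraction needs tuning, I'll leave Fos-choline-14 alone and settle on the least CHAPS that maintains binding.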